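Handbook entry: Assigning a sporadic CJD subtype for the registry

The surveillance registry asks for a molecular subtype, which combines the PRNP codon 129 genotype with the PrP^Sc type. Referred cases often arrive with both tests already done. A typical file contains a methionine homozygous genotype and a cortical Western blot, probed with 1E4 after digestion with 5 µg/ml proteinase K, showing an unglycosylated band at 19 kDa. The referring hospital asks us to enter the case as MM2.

After 5–10 µg/ml proteinase K, 1E4 can show 19 kDa bands from type 1 or protease-sensitive abnormal PrP.

1. Leave the subtype undetermined, because MM1 could produce this blot.
2. Redigest across 0–100 µg/ml beside type 1, type 2 and non-CJD controls, because thresholds rest on limited evidence.
3. Read only above 25 µg/ml, normally at 50 or more, where controls behave correctly, because only persistent bands establish type.
4. Enter MM2 for persistent 19 kDa confirmed with 3F4, or MM1 if 21 kDa replaces it. If nothing survives, enter neither and investigate protease-sensitive PrP^Sc.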